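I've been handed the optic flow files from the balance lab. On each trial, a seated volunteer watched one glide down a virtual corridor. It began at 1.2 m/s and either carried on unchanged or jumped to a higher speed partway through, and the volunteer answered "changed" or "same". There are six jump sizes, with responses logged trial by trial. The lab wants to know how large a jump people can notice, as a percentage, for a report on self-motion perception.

My instinct is to use the whole jump over the initial speed. Is there any reason not to? That goes wrong in comparisons with ordinary discrimination when a second, steady interval sits midway between the jump's two speeds, because people can compare endings that are only half a jump apart. Here there is one glide per trial, and it always begins at 1.2 m/s. Nothing is straddled. Even someone checking the final speed against a remembered 1.2 is working with the whole jump.

So I'll use (v_end − 1.2)/1.2. Since these are yes/no answers, I need to separate sensitivity from willingness to say "changed". For each volunteer and jump size, I'll compute d′ = z(hit rate) − z(false alarm rate), taking false alarms from the unchanged glides. Adding 0.5 to each count and 1 to each total will keep the values finite.

Then I'll fit d′ against jump size, read the threshold at d′ = 1, and report the group percentage with a confidence interval, stating the criterion and base speed.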